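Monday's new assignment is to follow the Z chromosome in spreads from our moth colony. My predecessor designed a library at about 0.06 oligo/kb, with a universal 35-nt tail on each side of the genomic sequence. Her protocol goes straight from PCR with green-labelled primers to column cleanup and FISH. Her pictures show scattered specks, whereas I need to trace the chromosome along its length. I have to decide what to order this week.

What is actually sitting on the chromosome? The PCR duplex melts and both strands find targets. One offers tails A and B, and the other offers their reverse complements. That makes four sequences to which I can attach labelled secondaries.

My ceiling per strand is 1 + 2 × (tails occupied). Two dual-labelled secondaries average three dyes, while four allow five. I dislike putting complementary oligos in one tube, but losing some to pairing should cost less than leaving half the tails bare. Digesting the probe to single strands probably wouldn't buy me anything further.

I'll therefore order all four as 33-mers, dropping the two bases nearest the insert, with our green dye on both ends. They go into one 10 µM stock. Each slide gets about 1 µL of that and 1 µL of probe, made up to 18–20 µL in our formamide hybridization mix, denatured together and left on the denatured spread overnight at 37°C.

I can't assume a plant method transfers to moths. I'll first photograph zero, two and four secondaries with fixed settings, watching the most thinly covered stretch.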